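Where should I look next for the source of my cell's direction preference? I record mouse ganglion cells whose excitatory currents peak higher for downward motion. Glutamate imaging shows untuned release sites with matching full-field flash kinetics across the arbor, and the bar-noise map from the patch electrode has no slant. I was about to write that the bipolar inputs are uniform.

Map each release site in space as well as time. Inputs with matching kinetics can generate substantial tuning through size, orientation or surround differences, which flashes and pooled currents conceal.

Image single terminals during 20 µm bar noise at several orientations. Average by bar position in 20 ms bins, measure half-maximum width, elongation and flanks, and regress these against location along the preferred axis. Support so far comes from simulations, so check that the summed fits predict held-out motion, then equalize each property to see which carries the tuning.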